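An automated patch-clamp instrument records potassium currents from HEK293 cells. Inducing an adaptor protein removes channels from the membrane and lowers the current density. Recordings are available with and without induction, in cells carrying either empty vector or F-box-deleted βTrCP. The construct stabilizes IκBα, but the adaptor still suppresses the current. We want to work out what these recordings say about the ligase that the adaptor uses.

Let B be the current density without adaptor, and let f be the fraction remaining after induction. If a treatment independently scales current by s, we measure sB and sBf. Their ratio, R = sB/(sBf) = 1/f, isolates adaptor activity. Each treatment and line therefore needs its own pair, and R = 1 means no activity.

Now, R can stay high for two reasons. Either βTrCP is dispensable, or the construct leaves the relevant βTrCP-dependent process running. IκBα cannot distinguish these, because rescue can be substrate-specific at every tested dose. How often this happens, and why, remains unknown.

To separate the explanations, remove the protein. Knock out both overlapping paralogs, sequence every allele, and stably restore βTrCP1 and βTrCP2 individually, since an adaptor may favor one. Dependence predicts that R approaches one and then recovers with the relevant paralog.

Finally, record a ligase-binding mutant of the adaptor in every line. R(wild type)/R(mutant) should approach one in the knockout and rise with add-back. This prediction assumes that the mutation spares other partners, so a lingering gap need not indicate another ligase.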